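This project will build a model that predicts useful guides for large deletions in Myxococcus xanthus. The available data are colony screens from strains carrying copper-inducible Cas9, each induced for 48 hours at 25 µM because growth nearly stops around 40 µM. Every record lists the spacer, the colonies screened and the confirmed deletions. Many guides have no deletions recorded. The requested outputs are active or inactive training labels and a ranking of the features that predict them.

Labels will be assigned only after retesting. The existing dose reflects tolerance of continuous Cas9 expression, but cells can survive several times more for one generation. Mild induction probably leaves weaker guides short of Cas9, so the model could learn to reject usable guides.

Strains will grow for about 48 hours at 30 °C with selection and no added copper. Washed cells will receive 200 µM copper for four hours without donor selection, then recover for five to seven days in inducer-free soft agar. Marker-sensitive colonies will be confirmed by PCR from outside the homology arms and by sequencing.

Because support for these settings is limited, a pilot will compare a few doses below the parent's tolerance of about 500 µM with uninduced and 25 µM controls. The dose giving the best confirmed frequency with enough survivors will be applied to every guide.

We will screen 3/p colonies to detect frequency p with 95% probability, or 300 for 1%. Zeros among n colonies will be labelled as below about 3/n at that induction. Features will be ranked using the retested data.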